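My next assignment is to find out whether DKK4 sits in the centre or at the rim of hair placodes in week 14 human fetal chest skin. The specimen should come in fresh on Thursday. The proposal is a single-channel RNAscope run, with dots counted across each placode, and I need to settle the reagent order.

I should expect no pattern to measure. Uncultured human torso placodes at this age are essentially blank for DKK4, and one empty channel would look like a failed run. I'll order EDAR too, to locate the placodes. To validate the DKK4 probe, I'll borrow the week 12 scalp conditions, giving spare pieces 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours beside a vehicle control. Only uncultured sections can answer the native question. If their placodes are blank and stimulated pieces stain, I'll record DKK4 as below in situ detection here.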